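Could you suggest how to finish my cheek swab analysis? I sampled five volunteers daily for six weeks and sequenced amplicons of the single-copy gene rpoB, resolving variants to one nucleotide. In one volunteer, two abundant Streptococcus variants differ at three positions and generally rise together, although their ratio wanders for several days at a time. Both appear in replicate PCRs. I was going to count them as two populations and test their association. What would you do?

I would go ahead and count two populations. Similar variants that move together need extra scrutiny when the marker is 16S, because a cell often carries several differing copies of that gene. Even a wandering ratio can then come from copies that share cells, if strains hold them in different proportions, and the decision requires classification and a search of whole genomes.

You amplified rpoB, which occurs once per genome. Two real alleles therefore represent different cells, and searching for a genome containing both would add nothing.

Finish with your usual chimera and blank checks, and leave the variants in separate rows. Estimate their association within that volunteer, examining both counts and proportions so that sequencing depth or normalization does not mislead you. Consecutive days are not independent, so use a block bootstrap for the uncertainty. Plot the log ratio by day to show how the balance between the populations changes. If the association holds, report it as compatible with either an interaction or a common response to conditions in the mouth.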